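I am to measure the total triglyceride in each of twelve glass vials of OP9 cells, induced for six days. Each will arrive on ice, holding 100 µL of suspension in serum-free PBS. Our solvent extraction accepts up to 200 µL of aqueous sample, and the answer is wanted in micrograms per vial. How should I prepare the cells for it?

Serum lipid is the obvious worry, but these cells come in plain buffer.

I am more interested in whether anything gets left behind on the way to a total, since a preparation that keeps only some material can selectively lose the target. In mapping a digested membrane protein, for instance, taking only the main gradient peak can miss a heavily labeled fragment near the top.

Adipocytes invite a similar mistake. Day-six OP9 cells are expected to pellet, while some other cultures yield floaters, for unknown reasons. Anyone spinning them should check both fractions before discarding either, because skimming could lose most of the fat.

That loss requires a discarded fraction, though, and my 100 µL fits into the extraction whole. Sinking and floating cells will meet the same solvent. I will add it directly to each vial, extract the entire contents as usual, and report triglyceride against the standard curve.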